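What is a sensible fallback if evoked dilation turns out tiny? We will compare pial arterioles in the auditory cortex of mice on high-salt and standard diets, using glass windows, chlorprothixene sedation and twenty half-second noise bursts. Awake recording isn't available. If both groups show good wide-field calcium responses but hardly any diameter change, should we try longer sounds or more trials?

Best answer: Look first at what both groups receive. Anything given to quiet an animal may also quiet the tissue you measure, and with controls at the floor, an impairment has no room to show.

Chlorprothixene can all but eliminate arteriolar dilation while leaving wide-field calcium nearly normal, so you could miss a real effect of salt. Longer sounds don't bring the response back, and extra trials would only measure the remnant more precisely. Not every lab sees this, so confirm it with a few standard-diet mice.

Leave out chlorprothixene entirely, induce briefly with isoflurane, and hold at about 1%. Dilation should be later than in awake mice but at least as large, whereas above about 1.5% it reportedly weakens. Wait for a steady baseline and play 2 seconds of 80 dB white noise. If dilation stands well clear of silent trials, run both diets that way.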